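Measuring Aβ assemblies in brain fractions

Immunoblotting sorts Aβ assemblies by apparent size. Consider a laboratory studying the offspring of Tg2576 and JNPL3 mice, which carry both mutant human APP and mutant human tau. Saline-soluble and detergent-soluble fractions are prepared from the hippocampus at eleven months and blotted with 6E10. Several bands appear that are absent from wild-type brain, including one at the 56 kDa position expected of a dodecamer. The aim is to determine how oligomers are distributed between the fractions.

A wild-type control shows that a band depends on a transgene, but it cannot show which one. This distinction matters at 56 kDa, because brain expressing mutant human tau without human APP can yield a 6E10 band of about 55 kDa. A gel cannot reliably separate the two by size. The essential control is therefore a mouse that carries the tau transgene alone.

Begin by preparing both fractions from JNPL3 hippocampus of the same age. This parental line supplies the same tau isoform and P301L mutation as the cross. Run each fraction next to its experimental counterpart, and add Tg2576, background-matched wild-type and synthetic Aβ lanes.

Make three copies of the blot. Develop the first with 6E10. Develop the second with secondary antibody only, to locate IgG heavy chain at around 50 kDa. Develop the third for total human tau, to establish its position and abundance. Absence of a 6E10 band in the tau-only control is informative only when that lane contains at least as much tau as the experimental lane.

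When the control does show a band, that band cannot be human Aβ. Dependence on the primary antibody, absence from wild-type and comigration with tau together suggest cross-reactivity. The equivalent experimental band is then omitted from Aβ totals pending identification. It should not be corrected by subtraction, since equal tau levels cannot be assumed.

Identification involves asking whether tau immunodepletion removes the band while mock depletion leaves it, and whether antibodies specific for the ends of Aβ40 or Aβ42 recover it. Bands restricted to APP-expressing animals must also be distinguished from APP fragments, notably C99 at about 12 kDa.

Support for this precaution is limited to an unquantified observation in a different tau line, PS19, and tau remains only the proposed source. Each line and fraction must be tested directly. Models without human tau do not require the control.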